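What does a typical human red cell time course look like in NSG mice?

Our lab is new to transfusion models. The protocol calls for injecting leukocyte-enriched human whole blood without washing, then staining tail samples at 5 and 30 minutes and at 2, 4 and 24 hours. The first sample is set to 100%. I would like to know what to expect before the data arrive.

Expect the curve to go up first, exceed 100% over about 2–4 hours, and drop to very little by the next day.

It is tempting to treat the first sample as the full dose and therefore a ceiling. However, human cells begin leaving the circulation almost immediately, and at 5 minutes you are dividing by an already depressed value. With unwashed, leukocyte-enriched blood, some apparently return. Even a prediction of "dip, then partial recovery" is wrong for your plot, because the dip precedes your first point. Platelets tend to rise too, and leukocytes can rise severalfold.

To see what is happening, do the following.

1. Find the trough with closely spaced pilot bleeds beginning at 1 minute.
2. Add about 20 µl of washed fluorescent mouse red cells to each dose, and measure the human-to-tracer ratio before injecting.
3. Divide each blood sample's ratio by the injected ratio, and report this recovery beside your raw and normalized frequencies.

A rise while the tracer holds steady points to returning cells rather than sampling error. The supporting evidence is limited, so trust the direction more than any particular height.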